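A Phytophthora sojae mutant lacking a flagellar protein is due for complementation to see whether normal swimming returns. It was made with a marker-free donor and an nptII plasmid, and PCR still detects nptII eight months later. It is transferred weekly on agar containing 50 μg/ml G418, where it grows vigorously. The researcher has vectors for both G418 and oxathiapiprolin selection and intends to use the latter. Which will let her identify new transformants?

Use oxathiapiprolin as intended. Colonies on a selection plate equal new transformants plus cells that were already resistant. That second term is the number of regenerating, untransformed protoplasts multiplied by the fraction surviving the drug. Because transformation is rare, selection works only when this fraction is nearly zero. Complete nptII silencing after drug-free subculture can achieve that and make G418 reusable. This mutant thrives on G418 every week, so its marker is active and background would swamp new transformants. Select with the second drug, including the usual no-plasmid control.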